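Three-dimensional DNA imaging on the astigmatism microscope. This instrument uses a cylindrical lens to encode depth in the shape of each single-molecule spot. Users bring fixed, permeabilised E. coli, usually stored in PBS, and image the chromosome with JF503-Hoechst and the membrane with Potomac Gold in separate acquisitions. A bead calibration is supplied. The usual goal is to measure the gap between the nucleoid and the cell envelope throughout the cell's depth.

1. Prepare 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl just before the session. Set the pH to 8.0 afterwards, because MEA shifts it. An oxygen scavenger is not required.
2. Exchange the storage PBS for this solution. Both probes blink without it, but both are brighter in it, and depth estimates from stretched spots depend heavily on photon count. For JF503-Hoechst, the benefit is comparable to about a twofold increase in signal.
3. Do not drop the MEA to protect against dark states. The DNA probe's events persist for much the same time as in PBS.
4. Start the DNA probe at 400 pM and increase cautiously towards 800 pM, since astigmatic spots overlap readily. Use 20–30 ms frames to suit the binding times.
5. On first use, record the same cells in each solution with matching settings, separated by three or more washes. Examine photons, nearest-neighbour precision and event lengths before merging. The size of the axial improvement is not established, so measure it on this instrument.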